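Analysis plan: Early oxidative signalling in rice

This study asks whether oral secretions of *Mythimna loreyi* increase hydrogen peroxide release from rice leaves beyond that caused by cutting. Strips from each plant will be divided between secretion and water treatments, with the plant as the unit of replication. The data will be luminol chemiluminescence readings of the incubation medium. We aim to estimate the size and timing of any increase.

**Material for the primary analysis.** Only dialyzed secretions will be used to decide whether a burst occurs. Crude secretions inhibit light output at dilutions as great as 1:500, so a null result with them would be uninterpretable. We will not depend on heating, which is unlikely to eliminate a small-molecule inhibitor, or on dilution, which also lowers elicitor activity.

**Preparation.** Late-instar larvae will feed on rice for at least three days before collection. After a crude reference is set aside, regurgitant will be cleared (14,000 × g, 10 minutes, 4°C) and dialyzed unheated at a 3.5 kDa cut-off. Our default schedule is overnight against a large excess of cold water with several changes. Volumes will be logged before and after, and the retained fraction will be frozen in aliquots at −80°C.

**Batch acceptance.** Tissue-free water, crude reference and retained fraction will be read at working strength, five minutes after receiving either 2 µM H2O2 or no spike. We will calculate:

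Recovery = (spiked sample − unspiked sample) / (spiked water − unspiked water).

A retained fraction with recovery well below one will undergo further dialysis, and its standards will be prepared in the same material. A pilot on tissue will then check elicitor activity.

**Treatment.** Rested strips will receive a final 1:100 dose, with the added volume equal to (assay volume / 100) × (recovered volume / starting volume). Controls will receive the same volume of water.

**Outcome.** Medium will be sampled before treatment and at approximately one, three and five hours. Counts will be converted to H2O2 with a standard curve, and starting concentrations subtracted. We will report mean within-plant differences from water, with confidence intervals, at each time.

**Scope.** Conclusions will concern high-molecular-weight components, since smaller elicitors may be lost. Because the inhibitor's identity is unknown, any change of larval diet will require a new recovery test.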